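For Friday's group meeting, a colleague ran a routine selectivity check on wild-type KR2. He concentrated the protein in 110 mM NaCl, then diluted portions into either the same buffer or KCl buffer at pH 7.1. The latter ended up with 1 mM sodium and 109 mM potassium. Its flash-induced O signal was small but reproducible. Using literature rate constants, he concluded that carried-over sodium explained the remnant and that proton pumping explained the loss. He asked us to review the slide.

Dilute a third portion into N-methyl-D-glucamine (NMG) chloride, leaving exactly the same 1 mM sodium, and measure it beside the other two. Keep pH, ionic strength, protein and excitation equal. Because NMG is not pumped, this sample shows what the carry-over actually produces.

The KCl sample cannot show that, since potassium at this concentration is itself a weak substrate. A calculation that makes sodium seem sufficient does not eliminate potassium. Near neutral pH, expect the NMG trace to have hardly any O. Credit the difference between KCl and NMG to potassium, then verify it with intermediate potassium concentrations at unchanged sodium. If the traces coincide, there is no detectable potassium contribution. This check matters because other laboratories' findings are mixed, and the existing evidence leaves room for a general salt effect.

The proton conclusion should come off the slide. O is a poor gauge of transport: alkaline pH can bring it back at low sodium with little effect on current kinetics.

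To make a transport claim, he should continue as follows.

1. Record whole-cell currents under voltage clamp with each cation mixture inside the cell, where the pump collects its substrate. Trafficking signals on both termini can improve tiny currents.
2. Describe each light-off decay with two exponentials, then average their time constants by amplitude: τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Potassium pumping predicts more stationary current and a shorter τ than with NMG.
3. Change internal pH across 6 to 9 at low sodium, including a known proton pump to show that the assay responds. A flat KR2 response weighs against protons without ruling out very tight proton binding.
4. Set flash-induced currents beside spectra taken at the same sodium and pH. Weight each component by its charge, Aτ, because a low, slow tail can carry much of the total.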